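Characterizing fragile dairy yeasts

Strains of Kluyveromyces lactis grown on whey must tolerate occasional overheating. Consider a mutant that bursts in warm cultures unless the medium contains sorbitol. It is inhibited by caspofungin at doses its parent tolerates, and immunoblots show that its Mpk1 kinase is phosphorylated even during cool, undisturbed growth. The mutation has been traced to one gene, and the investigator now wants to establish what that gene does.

Delete the mutant's glycerol-producing GPD genes and see whether all three phenotypes ease. Trapped glycerol raises turgor, which can reproduce these symptoms even in a reinforced wall. Also compare the original mutant with its parent for intracellular glycerol per unit of culture density, and for loss of A600 in Zymolyase, including enzyme-free controls. Suppression, high glycerol and slow digestion together indicate excess pressure. No suppression, normal glycerol and rapid digestion favor faulty wall construction. This reasoning comes from limited work in Saccharomyces, so verify that your deletions actually lower glycerol.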